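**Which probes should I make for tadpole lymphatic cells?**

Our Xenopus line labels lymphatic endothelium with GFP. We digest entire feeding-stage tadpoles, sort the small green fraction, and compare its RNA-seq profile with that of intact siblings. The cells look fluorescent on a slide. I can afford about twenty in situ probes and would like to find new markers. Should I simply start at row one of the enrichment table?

**Best answer**

Find out which organs your top rows come from before buying anything. Feeding tadpoles have a working pancreas and gut, whose cells may be collected because they autofluoresce or faintly express the reporter. Both kinds would glow on your slide.

A very abundant, organ-exclusive transcript is enriched by roughly that organ's share of sorted RNA divided by its share of whole-tadpole RNA. If those were 3% and 0.1%, trypsin would approach 30-fold. Lymphatic genes that are modestly expressed, or shared with other tissues, could fall well below it.

Label the leaders by tissue, and set aside any digestive group along with genes that follow it across replicates. Then locate known lymphatic-restricted markers and spread your probes over the remaining genes down to that level, however deep it is. Hybridize intact tadpoles so that you can see which organ stains, and expect many probes to disappoint.

I cannot say how often this affects Xenopus. Checking your table for elastase, trypsin and chymotrypsinogen is a quick first test.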